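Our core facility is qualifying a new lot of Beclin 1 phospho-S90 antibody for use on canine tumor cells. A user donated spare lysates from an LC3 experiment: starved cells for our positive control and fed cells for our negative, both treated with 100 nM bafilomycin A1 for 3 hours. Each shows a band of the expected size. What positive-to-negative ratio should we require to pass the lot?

No cutoff will help until you replace that negative control. This bafilomycin treatment can itself trigger S90 phosphorylation in well-nourished cells, so a good antibody could fail your test. The effect is preventable with N-acetylcysteine, which points to oxidative stress.

Request fed and starved lysates made without the inhibitor, normalize phospho-S90 to total Beclin 1, and judge the lot on that comparison. Support comes only from human cancer lines, so run the donated fed sample alongside to see whether dog cells respond similarly. Settle lingering specificity doubts with an S90A mutant.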